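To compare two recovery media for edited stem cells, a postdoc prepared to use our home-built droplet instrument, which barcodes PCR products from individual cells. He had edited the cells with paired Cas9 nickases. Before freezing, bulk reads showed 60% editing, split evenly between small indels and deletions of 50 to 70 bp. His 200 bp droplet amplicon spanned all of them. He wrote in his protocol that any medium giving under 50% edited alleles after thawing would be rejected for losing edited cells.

This rule could reject two perfectly good media, because it treats bulk and droplet percentages as interchangeable. Droplet amplicon assays can miss many deletions longer than about 40 bp, even though the primers still bind. His shortened products would measure 130 to 150 bp, and anything under roughly 170 bp deserves suspicion. He cannot count on PCR favoring them.

Until the amplicon is validated, his expected reading should be the bulk rate multiplied by the share of edits that are small: 0.60 × 0.50 = 30%. If missed alleles are excluded instead of being called unedited, it becomes 0.30 / (1 − 0.30), or 43%. Both figures fail his threshold without a single edited cell dying.

He should split one thawed sample between bulk and droplet sequencing, then compare allele frequencies at each deletion length. Long deletions that persist in bulk but fade in droplets implicate the measurement. This check matters because support for the effect is limited and his instrument may behave differently. Meanwhile, he can judge the media with the same bulk assay before and after freezing.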